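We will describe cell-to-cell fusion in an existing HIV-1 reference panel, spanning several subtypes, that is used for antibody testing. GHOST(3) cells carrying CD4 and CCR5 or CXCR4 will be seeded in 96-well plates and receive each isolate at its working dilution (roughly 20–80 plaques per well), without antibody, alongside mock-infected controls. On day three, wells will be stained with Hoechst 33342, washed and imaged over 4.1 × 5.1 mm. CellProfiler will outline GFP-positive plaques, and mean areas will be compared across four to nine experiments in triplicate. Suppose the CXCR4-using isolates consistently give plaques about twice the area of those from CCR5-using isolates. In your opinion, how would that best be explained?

GFP in GHOST(3) cells is switched on by Tat, so a plaque's area reflects how much of the monolayer Tat has reached from one infection. Fusion enlarges it by drawing neighbours into a syncytium, but division of infected cells and local spread also contribute. Without any fusion, you would still see green clusters, made of separate cells with one nucleus each. Division should contribute similarly in comparably growing cultures, and three days allows only limited further rounds of infection. Spread may add something, but fusion recruits neighbours without waiting for a replication cycle, and CXCR4 use is classically associated with syncytium formation.

Dose could matter if neighbouring plaques merged. Your field covers about 21 mm², roughly two thirds of a well, so it holds at most around 50 plaques. Taking a rough diameter of 100–150 µm, they would cover only 2–4% of it. Chance contacts might then raise mean area by roughly 5–10% at the highest dose. Doubling it would require the average object to contain two plaques, so merging is far too rare to explain your result.

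The two coreceptors are also supplied by different cell lines, whose receptor levels or growth could influence area. They share a parental background and are both engineered for efficient entry, so a twofold difference from cell size or growth alone seems unlikely, and nuclear density in the mock wells would expose it. Receptor abundance could affect how much fusion occurs, which is a reason to keep the conclusion specific to these cells.

I would best explain the result as greater cell-to-cell fusion by the CXCR4-using isolates in this system, producing larger syncytia. Your Hoechst images should bear that out by showing more nuclei within continuous GFP-positive cytoplasm. Report it as twice the plaque area, since that need not mean exactly twice the fusion rate.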